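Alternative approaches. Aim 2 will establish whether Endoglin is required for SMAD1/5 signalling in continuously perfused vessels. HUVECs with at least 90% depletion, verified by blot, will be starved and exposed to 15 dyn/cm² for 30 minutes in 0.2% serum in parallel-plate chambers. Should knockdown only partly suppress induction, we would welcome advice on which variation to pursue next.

Review. Poor silencing is the obvious explanation for a partial effect, but your depletion threshold makes it a low priority. More important, the assay withholds a normally abundant input and then asks whether a protein that secures it is needed. Deprivation can turn a modest convenience into an apparent necessity.

Your medium leaves BMP9 below the half-maximal level for ALK1, which probably inflates Endoglin's contribution. Even partial suppression would overstate it: in 20% serum, the 30-minute defect is undetectable. A short assay also hides a separate finding, that after 24 hours in 20% serum, depleted cells have more pSMAD1/5 than controls.

Please don't pursue deeper suppression. Rebuild the aim around unstarved cells in 20% serum, at 1 and 30 dyn/cm², harvested at 30 minutes and 24 hours, with a ramp before sustained high shear. In parallel long runs, preincubate the medium for 30 minutes with 50 ng/mL ALK1-Fc, a ligand trap, which should abolish the excess signal. Retain the present assay as a secondary comparison.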